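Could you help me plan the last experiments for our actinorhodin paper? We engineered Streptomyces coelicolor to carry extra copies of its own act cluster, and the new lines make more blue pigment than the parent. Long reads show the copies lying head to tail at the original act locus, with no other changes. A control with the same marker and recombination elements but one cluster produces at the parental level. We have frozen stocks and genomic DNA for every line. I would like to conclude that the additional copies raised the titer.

That reading is reasonable, and an ordinary comparison of copy number with titer will support it.

I would hesitate if you had added the cluster at a distant site such as ΦC31 attB. That changes chromosomal context along with copy number, and a moved copy alone can sometimes match two. Results on this are limited and differ among labs, so you would have to check your own background by deleting the native cluster and testing one copy at the new site. Your repeats, however, sit at the original locus, so you do not need that strain. Proceed as follows.

1. Ferment several independent amplified lines alongside the parent and your single-cluster control.
2. Measure pigment and biomass over time, and compare the distributions rather than the best flasks.
3. Measure cluster copy number at inoculation and harvest, because tandem arrays can shrink.
4. Plot titer against the measured copy number.

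If the amplified lines consistently exceed the control, report that increased cluster dosage raised actinorhodin production.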